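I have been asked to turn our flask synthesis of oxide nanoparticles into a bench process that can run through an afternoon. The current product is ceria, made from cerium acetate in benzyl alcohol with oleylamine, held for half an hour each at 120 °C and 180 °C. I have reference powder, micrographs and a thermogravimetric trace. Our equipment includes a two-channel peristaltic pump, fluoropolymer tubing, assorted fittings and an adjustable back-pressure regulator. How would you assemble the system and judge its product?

Feed water through your second pump channel and let it boil in the hot tubing, with the regulator left off. The organic mixture clogs the line when pumped by itself. Once water is added, it is tempting to apply pressure to preserve tidy liquid segments, but the steam appears to be what drives the droplets along and keeps the bore open. The high-boiling droplets remain liquid, so the synthesis carries on within them.

1. Make up roughly 0.05 M dried cerium acetate in seven volumes of benzyl alcohol to three of oleylamine.
2. Connect both channels to a T-piece outside the baths. Set the precursor to 2 mL/min and the water to 1.5 mL/min.
3. Lead 1 mm bore tubing through 120 °C, 180 °C and a cooling stage, allowing 3 m for each. Half-hour holds are unnecessary.
4. Before heating, fasten the unrestricted outlet inside a vented vessel behind a shield in the hood.
5. Let the output settle. An emulsion will lie over a layer containing yellow particles, which you should wash with ethanol and cyclohexane.
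6. Measure passage time with a tracer. Tube volume divided by total flow gives about 40 seconds per stage, but that figure fails once steam forms. Let yield guide any change in length.
7. Weigh fractions collected over equal intervals to confirm steady output. The theoretical ceria rate is 0.05 mmol/mL × 2 mL/min × 172 mg/mmol, or 17.2 mg/min. Before calculating recovery, subtract the thermogravimetric loss, which will be about a fifth of the powder.
8. Examine flow and reference powders by electron microscopy and diffraction line broadening. You should find separate, uniform fluorite single crystals of familiar shape and roughly twice the diameter.

The role of steam is an inference, and experience extends only to this chemistry at modest scale. Pressure swings, prolonged fouling and pressurized running have not been characterized, so attend the first afternoon's run and stop if delivery falters.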